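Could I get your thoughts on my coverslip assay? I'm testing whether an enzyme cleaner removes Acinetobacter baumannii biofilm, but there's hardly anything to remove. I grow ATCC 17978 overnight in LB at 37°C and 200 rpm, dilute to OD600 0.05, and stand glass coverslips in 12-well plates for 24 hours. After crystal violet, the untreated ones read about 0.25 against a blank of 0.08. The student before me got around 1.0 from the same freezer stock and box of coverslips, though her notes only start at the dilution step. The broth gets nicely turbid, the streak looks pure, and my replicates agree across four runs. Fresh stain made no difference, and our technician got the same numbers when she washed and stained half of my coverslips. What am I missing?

My best bet is the overnight culture, the one step her notes don't cover. She may have grown it standing still. Static A. baumannii starters can give much more biofilm on glass at 24 hours, and matching the OD won't make a shaken inoculum behave the same way. The likely reason, though unproven, is that quorum sensing signals build up in still cultures and prime cells to attach. Your checks already argue against staining and washing.

From one plate, start your usual shaken culture alongside 3 to 5 mL of LB left standing in a loosely capped tube, three of each, all for about 24 hours at 37°C. Vortex the static cultures only at harvest, with their surface film included, dilute everything straight to OD600 0.05, and run three coverslips each. If the static inocula read well above the shaken ones, you have your fix. Keep the tube, volume and age constant from then on.

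Next I'd suspect the biofilm incubation. Try a duplicate plate at 30°C, unshaken, humidified and wrapped in foil, since this species often attaches better when cooler and responds to light. Keep the coverslips only half submerged, because most biomass forms at the air-liquid line. Also check her LB recipe (0.5% NaCl favors signal production) and extraction volume, as a smaller volume alone would raise her readings.

If everything stays low, start from a sweep of the stock in case you picked a poorly adherent variant. Failing that, grow for 48 hours or switch to ATCC 19606, usually a stronger biofilm former.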